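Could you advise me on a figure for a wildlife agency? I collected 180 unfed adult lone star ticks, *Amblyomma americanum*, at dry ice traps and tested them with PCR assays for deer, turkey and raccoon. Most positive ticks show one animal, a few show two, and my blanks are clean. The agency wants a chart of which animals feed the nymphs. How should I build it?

Title the chart "larval or nymphal meal, stage unresolved." In *Ixodes ricinus*, larval host DNA can outlast two molts and turn up about as often as nymphal host DNA, sometimes alone. Even your single detections could therefore be larval meals. Keep both animals in double positives once you exclude cross-reaction, since both meals may be real. To identify nymphal hosts, collect nymphs from animals. The evidence is thin, laboratories disagree, and your species may differ, so check by testing adults reared on different known blood at each stage.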